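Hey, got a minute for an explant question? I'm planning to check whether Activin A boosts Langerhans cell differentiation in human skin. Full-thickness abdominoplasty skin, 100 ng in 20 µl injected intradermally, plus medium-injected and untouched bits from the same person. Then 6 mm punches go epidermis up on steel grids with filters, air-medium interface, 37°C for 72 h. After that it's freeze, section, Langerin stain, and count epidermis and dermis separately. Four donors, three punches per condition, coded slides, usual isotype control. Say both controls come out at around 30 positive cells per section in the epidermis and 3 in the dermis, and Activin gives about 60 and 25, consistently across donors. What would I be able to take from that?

Let's put the totals up first: about 33 cells per section in either control and 85 with Activin. The matching controls tell us that injection itself does little. Both compartments rise, so simply moving cells from epidermis to dermis can't explain the difference.

Now, what does a differentiation assay rely on? The usual versions use blood monocytes or progenitors, which supply plenty of precursors and start essentially Langerin-negative. Our explant has no circulation, so does it have anything to differentiate? Full-thickness human dermis contains resident myeloid cells, including CD14-positive cells that can acquire Langerhans features, and three days is a reasonable time for Langerin induction. The missing blood supply actually helps us, since it excludes recruitment from the circulation.

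The other assumption holds less well, because skin already contains Langerhans cells, and some emigrate during culture. Could Activin merely keep them there or keep them alive? To explain everything without new cells, we would need at least 85 per section initially, with controls losing over 60% and treated skin losing far fewer. Substantial losses do occur, so retention could contribute, particularly to the epidermal difference. But blocking departure wouldn't readily give eight times as many dermal cells, so we would also need migrants to stall or survive there. Induction explains both increases more simply, and fits with Activin signalling through the same SMAD2/3 proteins as TGF-β, an established driver of Langerhans differentiation.

We could therefore say that Activin A doubles epidermal Langerin-positive cells and raises dermal ones about eightfold relative to matched cultured controls, supporting differentiation from local precursors as the likeliest reading. The counts don't identify those precursors or establish full Langerhans identity. Freezing a punch at time zero would show whether numbers rise above the starting level, and CD1a, E-cadherin and Ki-67 staining would address identity and proliferation.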